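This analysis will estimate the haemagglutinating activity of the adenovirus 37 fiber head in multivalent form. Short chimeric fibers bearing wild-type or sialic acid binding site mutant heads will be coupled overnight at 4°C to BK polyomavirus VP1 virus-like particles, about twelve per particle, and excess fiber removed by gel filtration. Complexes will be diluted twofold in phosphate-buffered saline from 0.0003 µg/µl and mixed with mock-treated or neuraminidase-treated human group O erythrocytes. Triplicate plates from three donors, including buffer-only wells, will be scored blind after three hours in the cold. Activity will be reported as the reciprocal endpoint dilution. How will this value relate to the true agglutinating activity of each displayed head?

Reading the endpoint as head activity requires an inert scaffold, and this one is not. BK VP1 binds sialylated gangliosides and itself agglutinates human group O erythrocytes in the cold. Each particle carries 360 VP1 subunits, so twelve fibers will leave most sites exposed. Dilution is no safeguard, because the starting concentration is roughly 10¹⁰ particles per millilitre, or on the order of a hundred per cell in a typical assay.

Mutant complexes are therefore expected to agglutinate too, which could falsely suggest that the mutated site is dispensable. Neuraminidase can remove receptors for both head and scaffold, and buffer-only wells test neither. Uncoupled particles will reveal the background, but titres cannot simply be subtracted. The heads should instead be displayed on a non-agglutinating scaffold, such as VP1 with its sialic acid site disabled, verified negative on its own.

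As designed, the reciprocal endpoint will measure scaffold and head together. It will tend to overstate head activity, especially for the mutants, and may conceal their difference from wild type entirely.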